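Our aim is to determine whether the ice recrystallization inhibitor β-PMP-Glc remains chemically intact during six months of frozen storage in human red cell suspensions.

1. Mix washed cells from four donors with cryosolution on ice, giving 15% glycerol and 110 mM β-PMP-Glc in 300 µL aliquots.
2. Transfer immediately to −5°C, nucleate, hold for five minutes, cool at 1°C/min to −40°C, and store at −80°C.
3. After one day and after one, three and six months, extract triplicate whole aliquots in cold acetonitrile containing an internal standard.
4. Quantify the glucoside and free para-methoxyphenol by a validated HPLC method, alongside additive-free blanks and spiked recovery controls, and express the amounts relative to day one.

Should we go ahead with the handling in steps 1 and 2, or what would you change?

The glucoside could leave solution during these steps without being chemically changed, so I first consider whether that could look like degradation. Some may enter the red cells or associate with membranes, and at 110 mM some may crystallise as ice concentrates the remaining liquid. That would worry me if only supernatant were sampled. Here each aliquot is extracted whole, so all those fractions go into the extraction, and the spiked controls check for losses to the protein pellet. Haemolysis at this modest glycerol concentration likewise only redistributes the compound within the tube.

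Next I consider real cleavage to glucose and para-methoxyphenol before the baseline is taken. Washing removes plasma, and although residual white cells could contribute some glucosidase, mixing on ice and freezing promptly give it little opportunity. Five minutes at −5°C adds very little. Freezing can shift the pH, but I would not expect anything near the acidity needed to hydrolyse an aryl glucoside quickly in the cold. Day one therefore seems a sound reference, and it suits a question about storage because every time point shares the same freezing and extraction history.

I also wonder whether released para-methoxyphenol would stay measurable. Haemoglobin could promote its oxidation to products that bind protein, so an absent phenol peak would be weak evidence alone. But the outline measures the parent glucoside directly, and appreciable breakdown would show as its loss whatever happened to the products. Cold acetonitrile should also stop enzyme activity as the sample thaws.

Finally, controlled nucleation and a fixed cooling rate should give the aliquots similar ice formation and solute concentration, while separate tubes spare the later samples any repeated thawing.

I am fairly confident that this handling will neither create nor conceal a meaningful loss during storage. I would go ahead with steps 1 and 2 as written.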